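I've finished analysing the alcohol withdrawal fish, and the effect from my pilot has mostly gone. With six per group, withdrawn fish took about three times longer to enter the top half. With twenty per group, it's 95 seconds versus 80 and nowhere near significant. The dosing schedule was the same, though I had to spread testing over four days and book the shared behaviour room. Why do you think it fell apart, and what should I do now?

Most likely the pilot overestimated the effect. Latency is skewed and noisy, and with six per group, two fish that freeze can produce a threefold difference. The larger study is the better estimate, although it may still be compatible with a modest effect.

Two other causes deserve a look. Spreading testing over four days may have changed the time since the last ethanol exposure, and the shared room may have stressed the controls enough to hide a difference. I'd check these before using more fish:

1. Plot every fish from both experiments. If the pilot effect rests on one or two animals, chance is the likely explanation.
2. Work out each fish's actual withdrawal interval. If all came off ethanol together, you tested four different stages, and an effect confined to the pilot's interval would point to timing. The fix is to stagger dosing.
3. Compare the two sets of controls. If they slowed while withdrawn fish stayed similar, suspect transport, noise, lighting or cooler water. Book quiet slots, screen the tank and allow an hour's acclimation.
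4. Check that both groups were tested each day, then reanalyse with day as a blocking factor. Use survival analysis for latency so that fish that never entered the top are handled properly.
5. Score time in the top half, freezing and erratic swimming from the existing videos. Treat anything new as exploratory.

If timing or the room looks responsible, run one confirmatory experiment with a fixed withdrawal interval, the same testing hours, interleaved groups and blind scoring. Give controls identical water changes, and prespecify time in the top half, which is usually steadier than latency. About 45 per group gives 80% power for 0.6 standard deviations. Include a caffeine group (100 mg/L for 15 minutes) to show that the setup can detect increased anxiety.

If nothing turns up, report the difference with its confidence interval and accept that this regimen probably has little effect. A longer exposure or a withdrawal time course would then be more useful than topping up these groups.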